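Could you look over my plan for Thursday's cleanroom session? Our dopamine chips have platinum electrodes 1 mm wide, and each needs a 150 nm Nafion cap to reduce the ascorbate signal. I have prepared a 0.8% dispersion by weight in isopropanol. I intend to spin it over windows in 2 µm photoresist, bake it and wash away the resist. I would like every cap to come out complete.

Use 15–20 µm of a resist such as AZ 4620 on Thursday. Your dispersion is only about 0.3% solids by volume, so each 150 nm cap represents roughly 50 µm of liquid. A 2 µm wall probably remains covered until late in drying, favouring one sheet that can pull the caps away. Deep wells help each cap dry separately. The evidence is one laboratory's experience and does not prove that thin resist fails, so run a coupon first and count missing or bridged caps after stripping.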